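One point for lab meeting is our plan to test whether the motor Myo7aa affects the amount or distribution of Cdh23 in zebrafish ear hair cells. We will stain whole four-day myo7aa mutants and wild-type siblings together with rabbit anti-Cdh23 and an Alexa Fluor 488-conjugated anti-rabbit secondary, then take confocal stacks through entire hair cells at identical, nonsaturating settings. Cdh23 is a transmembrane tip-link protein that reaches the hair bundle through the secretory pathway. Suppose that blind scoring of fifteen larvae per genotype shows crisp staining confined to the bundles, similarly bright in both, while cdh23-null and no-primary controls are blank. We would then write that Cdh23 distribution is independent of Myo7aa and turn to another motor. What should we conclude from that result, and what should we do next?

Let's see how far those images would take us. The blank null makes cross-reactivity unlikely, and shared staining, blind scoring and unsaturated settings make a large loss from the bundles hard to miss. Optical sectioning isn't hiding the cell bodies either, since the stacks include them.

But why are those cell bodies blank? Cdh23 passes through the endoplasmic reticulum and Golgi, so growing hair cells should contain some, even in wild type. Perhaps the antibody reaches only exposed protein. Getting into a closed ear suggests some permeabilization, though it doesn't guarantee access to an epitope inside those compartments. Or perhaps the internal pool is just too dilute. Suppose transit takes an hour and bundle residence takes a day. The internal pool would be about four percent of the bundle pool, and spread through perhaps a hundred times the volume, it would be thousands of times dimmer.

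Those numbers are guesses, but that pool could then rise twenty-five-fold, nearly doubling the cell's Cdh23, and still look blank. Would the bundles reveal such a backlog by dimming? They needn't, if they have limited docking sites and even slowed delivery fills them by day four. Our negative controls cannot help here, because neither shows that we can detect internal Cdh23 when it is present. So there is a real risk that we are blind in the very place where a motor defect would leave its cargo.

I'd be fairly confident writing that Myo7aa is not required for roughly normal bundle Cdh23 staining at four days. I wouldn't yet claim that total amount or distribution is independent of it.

What would make the cell bodies informative? The internal pool could shrink as well as grow, for instance if stranded cargo is degraded, and we could never see a loss from a compartment that is already blank in wild type. So we have to detect the normal, endogenous pool. Seeing overexpressed Cdh23 wouldn't establish that. If the pool is anywhere near as dilute as I guessed, sectioning won't brighten it, and a longer exposure will raise autofluorescence along with it. We need more fluorophores for each bound antibody.

Let's therefore repeat the well-permeabilized whole mounts with a biotinylated secondary, avidin-biotin-peroxidase and fluorescent tyramide. We should adjust antibody dilution and development time on wild types until the cell bodies show clearly without the reaction plateauing, then develop all genotypes identically. Amplification raises background too, so the nulls and no-primary larvae must go through the same procedure, and only signal above theirs counts.

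We can then score cell bodies blind, reporting relative differences because tyramide is nonlinear, and keep the Alexa stain for the bundles. If wild-type cell bodies show specific signal and the mutants match, turning to another motor is reasonable. If they differ, Myo7aa affects a pool that our first stain missed. While wild-type cell bodies remain blank, the question stays open.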